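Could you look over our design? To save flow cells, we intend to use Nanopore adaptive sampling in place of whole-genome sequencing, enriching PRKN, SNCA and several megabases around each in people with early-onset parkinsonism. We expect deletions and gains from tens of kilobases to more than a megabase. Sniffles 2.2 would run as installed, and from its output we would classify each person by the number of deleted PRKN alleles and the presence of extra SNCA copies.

Add a second calling pass and a depth review. On Nanopore data, the default coverage filter can discard a PRKN deletion of roughly 250 kb while a smaller one on the opposite allele is called, so you would count one deleted allele where there are two. Enrichment might alter this behaviour, so start with DNA carrying a known large variant.

Call each alignment with the defaults and again with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. Check anything new for junction reads and a matching change in depth. Plot depth over both targets, taking the baseline from diploid sequence inside the enriched regions. Ratios around 0.5, 1.5 and 2 indicate a heterozygous deletion, a duplication and a triplication.

Large SNCA gains show in depth but stay uncalled after relaxed settings or NGMLR realignment. The caller may be unable to handle them, or their junctions may sit in repeats too long for the reads to cross. Bank cells for optical genome mapping, send it every shift without a matching call, and classify each person only when those shifts are explained.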